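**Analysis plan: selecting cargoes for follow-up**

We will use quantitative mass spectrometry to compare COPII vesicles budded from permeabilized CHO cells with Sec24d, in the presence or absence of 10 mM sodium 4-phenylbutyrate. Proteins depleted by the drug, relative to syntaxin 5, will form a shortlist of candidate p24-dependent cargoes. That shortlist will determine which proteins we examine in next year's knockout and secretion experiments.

Conventionally, such vesicles are made in acetate, which could shrink the depletions we rank and cost us candidates. Acetate occupies the drug-binding and p24-binding B site in human Sec24a crystals grown at 500 mM, although competition during budding is only a possibility. Chloride permits budding and inhibition, but has not been benchmarked against acetate. Final washes and reactions will therefore use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2, with coat stocks in 500 mM NaCl and 10 mM NaCl added to controls. We will draw the shortlist from these samples.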